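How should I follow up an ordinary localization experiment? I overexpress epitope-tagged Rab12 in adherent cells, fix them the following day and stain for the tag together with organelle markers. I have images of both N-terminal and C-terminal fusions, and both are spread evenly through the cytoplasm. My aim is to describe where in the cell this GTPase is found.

Your even staining may be free Rab12 hiding a Golgi-bound population, since direct fixation preserves both with either fusion. Let the free protein out first.

Wash living cells in cold acetate buffer and expose them to digitonin at 40 µg/mL for five minutes on ice. This opens the plasma membrane while largely sparing organelles. Gently rinse away the cytosol, and only then fix and stain.

Outcomes are mixed across labs, so keep a directly fixed control and confirm that soluble GFP washes out while the Golgi marker holds its shape.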